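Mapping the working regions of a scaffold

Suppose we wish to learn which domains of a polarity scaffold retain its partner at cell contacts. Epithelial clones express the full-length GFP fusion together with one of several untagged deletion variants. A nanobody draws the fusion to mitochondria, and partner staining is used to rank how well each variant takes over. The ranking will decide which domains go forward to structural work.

First test whether untagged full-length protein can take over. Sudden capture may break complexes despite its presence, making a functional variant look defective, while late sampling can make a defective one look functional. Fix every genotype immediately after induction and then hourly, since partners can return within an hour. Measure cytoplasmic partner outward from each clone and normalize where it reaches baseline, because neighbors may also be disrupted. This behavior is established only for fly wing Dishevelled, so vary expression ratios, and rank variants only under conditions where full-length protein rescues.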